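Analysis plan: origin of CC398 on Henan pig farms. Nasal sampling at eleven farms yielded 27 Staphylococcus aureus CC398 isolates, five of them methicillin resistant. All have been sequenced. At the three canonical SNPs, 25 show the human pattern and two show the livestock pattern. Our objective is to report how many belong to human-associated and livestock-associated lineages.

The 25 "human" calls come from Chinese pigs, so they exclude only the classic livestock clade. China has a separate animal-adapted lineage, including pig MRSA, with the same SNP pattern. Neither the assay nor a two-way tree split would reveal it.

We will therefore build a recombination-masked core-genome tree with international references and Chinese animal, farm worker and patient genomes, including methicillin-susceptible isolates. After mapping host, SCCmec, resistance genes, scn, chp and sak, we will assign isolates by supported clade.

- Classic livestock isolates will have livestock SNPs and usually tet(M).
- Regional livestock isolates will have human SNPs, group with animal genomes and lack a complete immune evasion cluster. Carriage of tet(L), aac(6')-aph(2'') and erm(B) will count as support.
- Human-associated isolates will have human SNPs, group with human genomes and generally retain immune evasion genes.

Other placements will remain unresolved, and no single gene will decide a call. Because the regional lineage's frequency is poorly known, we will report each category separately for our own farms.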